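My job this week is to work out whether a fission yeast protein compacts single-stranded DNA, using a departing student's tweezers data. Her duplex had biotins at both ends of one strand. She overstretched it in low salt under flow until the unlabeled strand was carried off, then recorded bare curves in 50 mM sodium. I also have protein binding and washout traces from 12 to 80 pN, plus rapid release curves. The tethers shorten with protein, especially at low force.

The natural first move is to subtract the bound extension from the bare extension and call the difference compaction. Is there any reason I shouldn't? That reading can fail when a melted duplex keeps its complement, because protein may couple the strands and halve the load on the taut one. At 80 pN, this alone removes about 0.05 nm/nt. But her unlabeled strand was carried off before protein arrived. Nothing remains to share the tension, so I will subtract as usual.

I will divide each plateau change by the nucleotide count and plot it against force. Greater shortening at low force is what I would expect from compaction working against tension.

To compare forces fairly, I also want occupancy. Washout gives koff, the binding rate at concentration c gives kon = (kobs − koff)/c, and the occupied fraction is c/(c + koff/kon).

Finally, I will fit the bare and rapid release curves with the extensible freely jointed chain, staying above 10 pN to avoid secondary structure. That should tell me whether the protein changes contour length, persistence length or both.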